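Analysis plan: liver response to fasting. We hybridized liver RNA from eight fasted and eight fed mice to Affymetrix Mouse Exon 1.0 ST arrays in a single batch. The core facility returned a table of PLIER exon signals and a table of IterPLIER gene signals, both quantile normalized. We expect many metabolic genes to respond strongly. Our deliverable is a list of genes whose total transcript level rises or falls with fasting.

We will use the IterPLIER gene table as supplied.

This pair of tables causes trouble when gene changes are subtracted from exon changes to detect splicing. IterPLIER tends to report larger changes than PLIER, so the subtraction makes exons look skipped in up-regulated genes and included in down-regulated genes. A splicing analysis would therefore call for RMA at both levels, with a check that the splicing index does not track gene fold change.

Our question concerns total transcript level alone. No exon estimate is compared with a gene estimate, so the mismatch cannot enter the result. IterPLIER and RMA perform similarly for detecting differential gene expression, and reprocessing is unnecessary.

1. Add a small stabilizing offset to the linear gene signals and take log2.
2. Inspect signal distributions and a principal component plot for failed arrays.
3. Remove genes that are near background in both groups.
4. Compare fasted and fed mice with a moderated t-test.
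5. Report genes passing a 5% false discovery rate, together with their fold changes.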